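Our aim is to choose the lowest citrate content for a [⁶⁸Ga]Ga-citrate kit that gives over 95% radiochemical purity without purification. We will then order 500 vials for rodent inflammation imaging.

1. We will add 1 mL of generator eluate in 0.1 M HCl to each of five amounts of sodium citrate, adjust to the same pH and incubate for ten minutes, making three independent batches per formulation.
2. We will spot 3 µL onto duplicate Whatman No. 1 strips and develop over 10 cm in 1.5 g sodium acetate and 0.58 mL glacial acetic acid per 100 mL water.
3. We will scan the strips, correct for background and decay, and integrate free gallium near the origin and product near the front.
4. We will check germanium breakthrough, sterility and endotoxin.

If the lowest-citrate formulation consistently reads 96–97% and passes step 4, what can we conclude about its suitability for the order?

The 96 to 97% is the share of activity that travels up the paper, so I need to know whether only gallium citrate can get there. As citrate falls, the likely impurities are hydrolyzed colloid and soluble gallium that citrate has not bound. Colloid should stay at the origin and be counted against purity, so I am not worried that the strip fails to distinguish it from other gallium retained there.

The soluble portion is less certain. The developing solution is an acetate buffer near pH 5, with at least a tenth of a mole of acetate per liter. Acetate binds gallium weakly and helps keep it dissolved, and a 3 µL spot meets a large excess of it. Some unbound gallium could therefore move as acetate complexes and be integrated as product, although results differ between labs on whether free gallium migrates this way on paper. The outline places free gallium at the origin, which may well be right, but it does not show that this holds after the kit's pH adjustment and incubation. Acidic eluate spotted directly need not behave the same way.

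The opposite error is possible too, since a weak citrate complex could release gallium to the paper during development. That would lower the reading, however, so it would not explain a false pass. Decay and background are already corrected, and independent batches with duplicate strips address repeatability, although they would all share any error in the separation. Germanium breakthrough, sterility and endotoxin say nothing about the gallium's chemical form.

I would read the result as making the lowest-citrate formulation a likely candidate, with its purity still dependent on that one assumption. I cannot say that unbound gallium will migrate, but the margin is only one or two percentage points, and this is the formulation most likely to contain it.

Before ordering, I would run a citrate-free preparation through the same pH adjustment, incubation and strips. If essentially all its activity stays near the origin, order the 500 vials. If appreciable activity reaches the product region, hold the order until the formulations have been compared in a system that separates that blank from product.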